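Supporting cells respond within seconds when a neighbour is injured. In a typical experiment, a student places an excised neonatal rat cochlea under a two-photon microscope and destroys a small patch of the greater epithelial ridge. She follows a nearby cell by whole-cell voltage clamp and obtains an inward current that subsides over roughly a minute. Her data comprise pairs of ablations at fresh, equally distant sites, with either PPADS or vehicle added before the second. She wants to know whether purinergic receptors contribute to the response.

The controls required depend on what is recorded. When the readout is two-photon fluorescence, injured cochlear epithelium can brighten even without a calcium indicator. Because this brightening also lasts about a minute and is reduced by PPADS, imaging experiments need matching lesions in indicator-negative tissue. Here the readout is current through an electrode, to which a change in tissue optics adds nothing. The ordinary paired analysis is therefore appropriate.

Discard recordings in which the seal fails or series resistance drifts beyond a preset limit, commonly 20%. Subtract the mean holding current over the 30 seconds before each lesion. Measure the peak inward current, and integrate the trace over a fixed window to obtain charge, Q. For each cochlea, calculate Q₂/Q₁, the second response divided by the first, and compare these ratios between PPADS and vehicle. The vehicle pairs account for rundown and lesion order.

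A lower ratio in PPADS supports a purinergic contribution, and the student can report a damage-evoked, PPADS-sensitive current.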